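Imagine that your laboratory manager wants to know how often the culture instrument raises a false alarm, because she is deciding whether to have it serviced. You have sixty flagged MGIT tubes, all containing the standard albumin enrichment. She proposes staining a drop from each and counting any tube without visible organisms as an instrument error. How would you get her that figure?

Most people would heat-fix, stain and tally the blanks. But albumin and heat anchor broth smears poorly, so you would blame the instrument for bacilli you had rinsed away. After drying the smears and heating them at 65°C for two hours, give them UV-C, uncovered and face up. Use ten minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under a closed cabinet's germicidal lamp. Now the broth's own albumin acts as glue. Stain alongside known-positive and uninoculated broth, and investigate the remaining negatives before calling them false alarms.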